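When does a second test add nothing? Two drugs can both indicate that a neuron's calcium rise comes entirely from internal stores. Yet if both are judged by imaging the cell body, both can miss calcium entering from outside, probably along the branches. Tests read through one window share its blind spots.

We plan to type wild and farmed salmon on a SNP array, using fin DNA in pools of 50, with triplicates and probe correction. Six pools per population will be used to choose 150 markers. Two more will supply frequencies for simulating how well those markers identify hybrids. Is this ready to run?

The confirmation uses the same kind of measurement as the selection, so any systematic error survives it. The reserved pools are our second drug, and pooled typing is the cell body. Pools can inflate Fst despite correction, possibly because rare shared alleles read as absent. Held-out pools share that bias, making hybrids look too easy to identify. Add these steps before simulating.

1. Type some fish both individually and pooled, preferably not the calibration fish. Compare Fst against one reference population to measure the inflation.
2. Replace pooled frequencies of 0 and 1 with 0.025 and 0.975 initially.
3. For each pooled frequency f, draw from Beta(kf, k(1 − f)) with k = 200, keeping the first draw closer to the other population.
4. Lower k if necessary, until panel Fst falls by at least the measured inflation.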